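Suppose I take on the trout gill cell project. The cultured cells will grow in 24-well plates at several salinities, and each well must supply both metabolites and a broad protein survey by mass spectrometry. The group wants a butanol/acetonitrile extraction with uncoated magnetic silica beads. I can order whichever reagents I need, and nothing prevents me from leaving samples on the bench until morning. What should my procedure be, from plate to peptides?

Having the night free is no reason to use it. For cultured-cell protein on these beads, a rapid trypsin protocol identifies about 25–30% more proteins than standard trypsin overnight at room temperature. Here are my steps.

1. I'll add 420 µL of n-butanol:acetonitrile (3:1, −20 °C) per well, then scrape and pipette to lyse the cells.
2. I'll add 80 µL of aqueous beads, 400 or 700 nm, at 10:1 beads:protein.
3. After five minutes of cold sonication and five on ice, I'll remove the metabolite extract on a magnet.
4. I'll resuspend beads carrying 100 µg of protein in 100 µL of the enzyme supplier's digestion buffer with 5 mM TCEP and 20 mM chloroacetamide.
5. I'll add heat-stable rapid trypsin at 1:25 enzyme:protein and shake at 1,000 rpm and 60 °C for 60 minutes. Going to 90 adds nothing. Using 1:10 for 40 minutes gives similar depth but takes 2.5 times the enzyme.
6. I'll recover the supernatant, add 50 µL of 2.5% trifluoroacetic acid, and desalt.

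I mustn't just warm up our ordinary digest. The protocols differ in enzyme, dose, buffer, temperature and time, and the cause of the gap is unknown.

I should expect more missed cleavages, which a broad survey can tolerate. They describe the peptides I detect and don't count the proteins I lose. Protein and peptide identifications and sequence coverage come first.

If depth were everything, I could digest the urea-dissolved pellet from a methyl-tert-butyl ether extraction overnight, for about 10% more proteins than the best bead digest. But that means more handling and more variable metabolite measurements, and we need those metabolites.

The rapid advantage is known from a single cell line, so I'll check its size in trout cells by running both bead digests on spare replicates at equal protein input. I'm ordering the heat-stable enzyme and its buffer, and building the project around the one-hour digest.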